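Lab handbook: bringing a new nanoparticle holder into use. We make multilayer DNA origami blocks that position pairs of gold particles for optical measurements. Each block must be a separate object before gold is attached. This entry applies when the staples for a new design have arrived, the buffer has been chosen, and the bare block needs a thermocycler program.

Folding origami gains mass and scatters more light, often across just a few degrees.

1. Record 350 nm scattering from 67 °C downward, spending 30 minutes per degree, because faster cooling understates folding temperatures.
2. Select the sharply rising steps and their plateau times, since these show where and how long assembly runs.
3. Program 67 °C for 15 minutes, those holds, then immediate cooling to 4 °C. Extra warm time appears mainly to create aggregates.
4. Run a gel and image monomers, because aggregates scatter too and some designs may need longer.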